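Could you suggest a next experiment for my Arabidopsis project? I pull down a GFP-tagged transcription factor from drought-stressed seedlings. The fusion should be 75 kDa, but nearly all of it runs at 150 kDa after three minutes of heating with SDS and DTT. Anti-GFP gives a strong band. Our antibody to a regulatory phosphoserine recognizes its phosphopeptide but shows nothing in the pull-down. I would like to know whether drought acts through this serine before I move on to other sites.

Keep that serine on your list until you have probed it in monomers. Your apparent dimer withstands SDS and may keep the site buried even on the membrane. GFP can remain exposed while other epitopes are hidden.

Repeat the pull-down from watered and stressed seedlings with phosphatase inhibitors, and split each batch of beads evenly. Prepare one share as before. Give the rest an extended incubation in 2× SDS loading buffer containing 200 mM DTT. There is no established duration, so explore 5, 15, 30 and 60 minutes at 95°C. Go cooler and longer if the protein fragments or clumps.

Use anti-GFP to find the gentlest condition that moves almost everything from 150 to 75 kDa. The lower band must strengthen, or you may simply be losing protein. Then probe that material for phosphoserine beside your usual preparation.

A new, phosphatase-sensitive monomer signal would support masking. That comparison matters because the effect is known from very few proteins. A blank is informative only if dissociation worked and a similarly heated phosphoprotein control remains detectable.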